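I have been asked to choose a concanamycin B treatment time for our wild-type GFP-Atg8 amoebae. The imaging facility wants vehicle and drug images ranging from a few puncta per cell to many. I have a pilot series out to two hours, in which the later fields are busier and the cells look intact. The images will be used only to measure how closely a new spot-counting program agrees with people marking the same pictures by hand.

I should simply take a time when the wild-type cells look healthy and have plenty of distinguishable spots. The pilot I already have is enough for that choice.

I would need more if the extra puncta were going to be read as autophagic flux. A lysosomal inhibitor can add reporter-labeled aggregates or other structures, which inflate the estimate. In that case I would run an autophagy-null strain with the same reporter through the pilot and stop the exposure before its counts responded to the drug. Here, though, the reference is a person looking at the same image. A bright aggregate that both the person and the program mark is a correct detection. No conclusion depends on where a spot came from, so a knockout could not improve my choice.

My plan is as follows.

1. I will look through the pilot and pick the latest time at which cells are intact and most neighboring spots can still be told apart.
2. I will treat fresh cultures with drug or vehicle for that time on several days, so that the set includes ordinary variation in brightness.
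3. I will image them with the facility's usual settings, avoiding saturated pixels and keeping sparse, intermediate and crowded cells.
4. I will have two people mark the spots independently, without seeing the program's output. Their disagreement will show how much agreement it is fair to expect.
5. I will set aside some fields for tuning the program and test it on the others.
6. I will report missed spots, false detections and the difference in counts per cell, grouped by crowding, since merged spots are a likely source of error.

I will label the files with the dose and exposure and describe them as a spot-detection test set. I can book the microscope now.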